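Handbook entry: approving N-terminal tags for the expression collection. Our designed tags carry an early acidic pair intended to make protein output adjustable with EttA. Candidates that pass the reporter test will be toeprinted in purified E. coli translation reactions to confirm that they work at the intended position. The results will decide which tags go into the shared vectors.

Include ATPase-deficient EttA-EQ2 when you first toeprint a tag.

1. Run it at 5 µM beside buffer and 5 µM active EttA, because a working motif can be invisible in those two lanes and cost you a good tag.
2. Identify the initiation band with thiostrepton, since EQ2 stalls ribosomes there even without a motif.
3. Apply all three treatments to a twin with Asn or Gln at both acidic positions. Bands that persist do not belong to the motif.
4. Approve tags with a band that their twin lacks, and hold bandless responders for retesting.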